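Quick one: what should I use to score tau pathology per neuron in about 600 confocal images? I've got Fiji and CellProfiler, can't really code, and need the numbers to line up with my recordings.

Use CellProfiler for the scoring and Fiji for matching cells to recordings. Neither needs code.

1. Export the channels as TIFFs, using the same projection for any stacks. Put the coverslip and field in each filename and extract them with the Metadata module.

2. Find nuclei with IdentifyPrimaryObjects, grow cell bodies on your neuronal marker with IdentifySecondaryObjects, and filter out non-neurons. Avoid outlining on tau, which biases you towards affected cells.

3. Threshold tau at one value per staining batch, set from your negative controls. Use the fraction of each soma above threshold as your main score, and keep mean intensity too. If these are seeded mutant-tau cultures, use unseeded ones as those controls, since inclusion-free neighbours can carry faint diffuse or punctate AT8 signal that extraction hides. This varies between systems, so compare their somata and neurites with unseeded cells before calling them unaffected.

4. Check about 20 varied images by eye, blind to condition, before running all 600. Export the measurements, cell coordinates and numbered overlays.

5. For imaging recordings, align each field to the movie's average image with Fiji's BigWarp. For patched cells, use the fill or a photograph. Keep a lookup sheet linking recording IDs to image and object numbers, and finalise the pipeline first, because changing the segmentation renumbers the cells.

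If you only recorded a few neurons per image, it's quicker to outline those in Fiji's ROI Manager, name them by recording ID and measure them there. If crowded cells defeat the automatic outlines, try Cellpose, which has a graphical interface.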